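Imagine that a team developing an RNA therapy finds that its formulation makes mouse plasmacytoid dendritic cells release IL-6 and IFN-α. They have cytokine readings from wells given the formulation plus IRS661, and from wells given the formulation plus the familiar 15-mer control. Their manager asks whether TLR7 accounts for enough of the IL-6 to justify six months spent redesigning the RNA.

That decision rests on the denominator. The supposedly inactive control can itself provoke both cytokines, inflating TLR7's apparent share of IL-6 even while stimulated IFN-α looks undisturbed. The evidence is narrow, so the team should test before committing. They should rerun with vehicle, IRS661 and an equimolar scramble of identical length, composition and backbone, each with medium, carrier alone and formulation. On both cytokines, the scramble must neither lift the baseline nor shift the stimulated response in either direction. Only then should the drop with IRS661 guide the redesign.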